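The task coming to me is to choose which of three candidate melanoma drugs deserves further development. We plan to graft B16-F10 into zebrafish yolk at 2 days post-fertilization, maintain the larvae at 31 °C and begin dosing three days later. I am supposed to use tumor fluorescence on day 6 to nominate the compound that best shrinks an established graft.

A quick before-and-after analysis could credit an inactive compound with causing regression. Untreated B16 yolk grafts grow until day 3 and then lose burden abruptly, just as our dosing would begin. Vehicle controls would expose that, but I would still be ranking drugs on collapsing tumors.

Dexamethasone prevents that collapse, so I'll give a tolerated dose to every candidate arm and to a dexamethasone-only control, keeping a vehicle-only group too. Immune suppression is its likely mechanism, though a direct effect on tumor survival is possible, so I'll also run each candidate alone.

Labs' experiences with yolk differ. Before screening, I'll therefore compare it with the perivitelline space at 31 °C, and relocate if our cells grow only there.

Both pilot and screen get daily images from day 0 to day 6, scored as calibrated area × mean fluorescence relative to day 0. Peaked curves yield peak/initial and final/peak, while the rest yield final/initial. I'll nominate the tolerated compound that most reduces burden after day 3 relative to the dexamethasone-only grafts.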